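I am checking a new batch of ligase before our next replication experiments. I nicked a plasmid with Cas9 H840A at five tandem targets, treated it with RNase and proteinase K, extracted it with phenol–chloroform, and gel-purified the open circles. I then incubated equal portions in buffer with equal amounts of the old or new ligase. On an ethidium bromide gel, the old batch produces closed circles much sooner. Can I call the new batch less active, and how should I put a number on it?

Compare the batches by how much enzyme each needs to close the same fraction of circles in the same time. Your reading of the gel is reasonable.

Tandem Cas9 targets are a concern when the nickase accompanies the plasmid into replicating egg extract. There they can suppress repair synthesis after fork collapse, possibly because Cas9 remains attached. You digested and extracted the protein before the assay, so it is not there to obstruct anything, and the old ligase confirms that the DNA can be sealed. Keep your substrate.

Make twofold dilutions of both batches in the same fresh buffer, and hold DNA concentration, temperature and incubation time constant. Include a tube without ligase. For each lane, calculate closed/(closed + open) and subtract the background from that tube. Plot this against enzyme amount, and find where each curve reaches the same intermediate value. The old amount divided by the new amount gives the new batch's relative activity. Matching endpoints is useful because a circle closes only when all its nicks are sealed.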